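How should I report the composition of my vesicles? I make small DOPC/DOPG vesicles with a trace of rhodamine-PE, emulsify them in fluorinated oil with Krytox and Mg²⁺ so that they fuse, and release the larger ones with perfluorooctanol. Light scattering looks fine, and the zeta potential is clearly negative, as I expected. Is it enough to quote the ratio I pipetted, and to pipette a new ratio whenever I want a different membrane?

No, because the product is likely to be much richer in DOPG than your mix. Hydration and extrusion leave the ratio essentially alone, but DOPC and rhodamine-PE get through the droplet steps only about a third as well as DOPG. A modest DOPG fraction can more than double, making the zeta potential more negative than intended.

Once fusion is efficient, with no peak below 200 nm, send a batch and its starting mix for LC-MS with internal standards. Work out after/before for each lipid and divide by the DOPG value to get r. Then pipette each lipid in proportion to its target fraction divided by r.

Until you have those data, use r = 1 for DOPG and 1/3 for the others. For a desired DOPG fraction t, that simplifies to starting at t/(3 − 2t).

Treat this as an untested estimate based on one formulation. Try a mix on either side, expect fewer vesicles at low DOPG, and report the composition you measure at the end. Recalibrate whenever you change lipids, surfactant or droplet size.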